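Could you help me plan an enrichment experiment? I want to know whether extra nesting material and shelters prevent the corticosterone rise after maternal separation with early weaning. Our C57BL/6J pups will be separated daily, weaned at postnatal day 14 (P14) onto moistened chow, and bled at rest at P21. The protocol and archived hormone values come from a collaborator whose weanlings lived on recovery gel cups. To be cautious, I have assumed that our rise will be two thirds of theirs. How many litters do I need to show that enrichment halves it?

Your collaborator's pups ate recovery gel, and yours will eat chow. On moistened complete chow, expect weight and resting corticosterone to stay near control values, so enrichment may have no rise to prevent. Gels low in protein and fat and lacking vitamins can lower weight and raise corticosterone, possibly through malnutrition. Assuming two thirds of that effect gives you no protection if yours is zero.

1. Get the collaborator's product name, composition sheet, amount, feeding window and chow access. Some gels are nutritionally complete, and formulations change.

2. Choose your question. For separation with adequate nutrition, keep chow and consider behavior or stress reactivity as the primary outcome. If you need a resting rise, match their gel regimen and describe the model as combined separation and nutritional stress.

3. Agree on humane endpoints that cover failure to grow. Record any rescue chow as a treatment change.

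4. Before testing enrichment, pilot normally reared controls against separated pups on each candidate diet, with several litters per group. The evidence for the diet effect comes from one strain at P21, so you need this local check.

5. Plot corticosterone against weight within each diet and sex. A rise confined to underweight pups suggests a nutritional contribution without proving it.

6. If the pilot rise is near zero, change the diet or outcome. Otherwise, calculate litters per group as about 16 × (SD/difference)², using the standard deviation of litter means, for 80% power at two-sided α = 0.05. Your difference is half the pilot rise, which takes four times as many litters as detecting the whole rise.

7. Feed enriched and unenriched separated litters identically, and retain normally reared controls. To attribute the rise to daily separation, also include unseparated pups weaned at P14 onto that same diet.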